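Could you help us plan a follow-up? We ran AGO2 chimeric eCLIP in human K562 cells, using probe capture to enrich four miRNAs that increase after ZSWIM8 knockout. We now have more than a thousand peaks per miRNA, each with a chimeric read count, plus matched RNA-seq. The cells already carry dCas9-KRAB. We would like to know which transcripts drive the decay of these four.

Your protocol relies on ligation just as CLASH does, so tall peaks will mostly be ordinary targets. Transcript abundance will not single out triggers either. I suggest this plan.

1. Retain low-count peaks, lengthen all peaks roughly 10 nucleotides upstream, and predict their duplexes.
2. Select perfect seed matches in UTRs or noncoding transcripts. Demand six or more contiguous pairs within the miRNA's terminal 13 nucleotides, and reject mismatch runs longer than seven after the seed.
3. Score the seed match and the 3′-pairing segment separately with vertebrate phyloP, requiring both to exceed zero.
4. Give RNAhybrid the miRNA's 3′ region only, and put the most stable hybrids first. This order decides what you test.
5. Use your RNA-seq to confirm expression, then repress three candidates per miRNA. Two guides must each elevate the miRNA and leave its passenger unchanged.
6. Delete each hit's site in normal and ZSWIM8-null cells, since knockdown can mislead.

Findings across labs are inconsistent, so before ordering guides, confirm that known triggers score well, using unenriched libraries if necessary.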